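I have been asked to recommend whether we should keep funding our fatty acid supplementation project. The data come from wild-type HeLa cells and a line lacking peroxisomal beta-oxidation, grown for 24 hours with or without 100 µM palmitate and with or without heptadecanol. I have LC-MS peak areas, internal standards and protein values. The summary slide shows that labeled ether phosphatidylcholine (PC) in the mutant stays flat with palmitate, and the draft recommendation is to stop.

Before recommending anything, I need the ether phosphatidylethanolamine (PE) peaks. Palmitate can restore this mutant's ether PE synthesis almost fully while its ether PC stays flat. It also markedly lowers wild-type ether PC labeling, so pooling would distort my reference.

I will normalize PE(O-39:7) to its class standard and protein, then subtract the matched value without heptadecanol. My recommendation will depend on whether the mutant's value rises and how close it comes to untreated and supplemented wild type. I will show PC(O-37:4) separately. Evidence for this split is limited, so I will check that other labeled ether PE species agree.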